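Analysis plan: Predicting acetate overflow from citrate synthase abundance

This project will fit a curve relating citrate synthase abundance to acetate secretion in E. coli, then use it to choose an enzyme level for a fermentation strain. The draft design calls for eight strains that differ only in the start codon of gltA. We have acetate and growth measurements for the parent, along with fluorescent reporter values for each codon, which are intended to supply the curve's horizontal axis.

The horizontal axis must be measured on citrate synthase itself. Codon strengths can shift severalfold and change order between genes, even for canonical starts with matching upstream DNA, so reporter values could distort the curve and select the wrong strain.

We will randomize all three bases of the gltA start, screen about 100 clones for acetate and growth, and sequence and rebuild eight spanning the responses. After piloting each over a wide dilution range, we will quantify the enzyme relative to the parent and fit acetate against those measurements. The strain we choose will be retested in the fermenter.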